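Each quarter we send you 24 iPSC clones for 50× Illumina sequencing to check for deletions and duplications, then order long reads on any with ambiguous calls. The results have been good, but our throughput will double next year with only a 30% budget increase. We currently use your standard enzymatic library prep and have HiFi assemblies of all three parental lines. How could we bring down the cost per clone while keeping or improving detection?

I'd move to about 30× and call each clone against its own parent to reduce long-read follow-ups. You need a 35% saving per clone. This cuts sequencing by 40%, but library costs stay fixed, so depth alone may not get you there.

1. Downsample past clones, including ambiguous ones, to 25×, 30× and 35×, and choose the lowest depth that retains your confirmed calls. Keep 50× where subclonal changes matter.
2. Use the HiFi assemblies to catalogue inherited variants, and remap doubtful calls to the parental haplotypes. Joint calling with sibling clones also exposes recurring artifacts, but don't filter out real recurrent gains such as 20q11.21.
3. Pilot PCR-free, mechanically sheared libraries with 450 to 550 bp inserts on four to six previous clones. Enzymatic fragmentation can create chimeric reads, and longer inserts span more breakpoints. Switch if the avoided follow-ups cover the extra prep cost.
4. Resolve remaining calls by junction PCR or ddPCR, reserving long reads for repetitive or complex events. Freeze a spare pellet at the same passage.
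5. Ask us to quote all 48 as one batch, since fuller, larger flow cells usually cost less per base.

If that still exceeds the budget and many clones fail on large changes, screen at about 1× first and sequence only the passing libraries deeply.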